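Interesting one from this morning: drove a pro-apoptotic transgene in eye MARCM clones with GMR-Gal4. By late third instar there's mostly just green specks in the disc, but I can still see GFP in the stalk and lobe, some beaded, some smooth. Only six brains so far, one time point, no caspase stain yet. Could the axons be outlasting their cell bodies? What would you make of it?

My bet is that you're seeing two things: the beaded fibers are degenerating clone axons, and the smooth signal is Bolwig's nerve. That larval photoreceptor bundle runs through the same stalk, expresses GMR-Gal4 and can be labeled despite Gal80. It could have enough Gal4 activity to show GFP without being killed.

Follow the smooth fibers backward in your six brains. One thick strand continuing past the furrow toward the antennal disc is Bolwig's nerve. Thin fibers leading to intact somata are probably survivors or younger neurons, since new rows keep differentiating and switching on GMR. Only thin, continuous axons whose somata are gone would support your idea. That is possible, but membrane GFP also lingers in debris and engulfing glia, so fluorescence alone doesn't show survival.

Next, I'd stain for cleaved Dcp-1, Elav and GFP in about ten to fifteen animals each at mid third instar, wandering and early pupal stages. Keep the mouthparts attached, and include no-FLP larvae and clones without the death transgene. Smooth labeling that persists without FLP is independent of your clones.

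If convincing orphan axons remain, coexpress p35 to test caspase dependence and, separately, WldS to test for Wallerian-like degeneration. I'd hold off on those crosses until you've traced the smooth fibers.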